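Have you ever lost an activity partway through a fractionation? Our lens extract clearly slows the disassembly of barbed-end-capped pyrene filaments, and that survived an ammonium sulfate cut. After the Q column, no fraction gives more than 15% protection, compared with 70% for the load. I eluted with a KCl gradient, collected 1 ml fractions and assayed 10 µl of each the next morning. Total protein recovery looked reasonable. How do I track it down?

Dilution is the likeliest explanation, followed by separation of two components that work together. Activity from a 1 ml load spread over ten fractions could easily give your numbers.

Pool equal proportions of every fraction, including flow-through and wash, concentrate to the equivalent load volume, and exchange into assay buffer. Compare this with load stored equally long, and with load supplemented with KCl to check for salt interference.

If the pool is active, concentrate and desalt groups of neighboring fractions. One active group points to dilution or salt. If none works alone, omit one group at a time from the full mixture to find the partners. In lens, I'd suspect tropomodulin and tropomyosin, since tropomyosin greatly strengthens pointed-end capping. Blot for both, and try adding tropomyosin to each fraction at a level that barely protects alone.

If the stored load has also faded, work faster with fresh DTT and protease inhibitors, and assay the same day. If only the pool is dead, strip the column with 1 to 2 M KCl and assay the desalted eluate. Failing that, try gel filtration of the ammonium sulfate cut.

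Next run, use a dilution series of the load to calculate activity units. Protection saturates, and total protein recovery says little about a minor component. If sensitivity is limiting, try that series on elongation from capped seeds too, since some cappers block growth at much lower concentrations than they need to slow disassembly. Confirm that any peak you find that way still protects once concentrated.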